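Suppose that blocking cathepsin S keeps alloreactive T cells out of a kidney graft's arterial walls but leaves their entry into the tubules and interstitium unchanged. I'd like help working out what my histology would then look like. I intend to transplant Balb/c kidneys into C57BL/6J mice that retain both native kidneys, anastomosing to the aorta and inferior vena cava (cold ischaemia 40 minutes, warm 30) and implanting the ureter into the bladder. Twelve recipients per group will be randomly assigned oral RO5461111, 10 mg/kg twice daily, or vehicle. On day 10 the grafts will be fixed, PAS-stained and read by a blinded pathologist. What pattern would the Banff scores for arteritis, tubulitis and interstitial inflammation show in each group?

I first need to know whether the vehicle grafts would have lesions to prevent. Balb/c into C57BL/6J is a full MHC mismatch, and by day 10 without immunosuppression I expect substantial interstitial infiltration and tubulitis, with arteritis in a fair share of grafts. The retained native kidneys keep recipients well but do not prevent rejection, so deaths from graft failure should not select different survivors in the two groups.

Would surgical injury cancel between groups? Ischaemia causes tubular damage and some inflammation, and PAS cannot distinguish alloreactive T cells from other mononuclear cells. To hide the effect, that background would have to put inflammatory cells beneath the arterial endothelium about as often as rejection does. With these ischaemia times, shared by both groups, that is unlikely. Some macrophages could still enter, so treated arteries need not all be spotless.

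I also wonder whether the three scores are equally sensitive. Tubulitis and interstitial inflammation can reach their ceiling, hiding modest differences, although your premise is that there are none. Arteritis is focal and scored on the worst artery, so a section with few arteries can give a false zero. That would mimic protection only if treated grafts were sampled less thoroughly. Reading the same number of levels and recording the arteries examined should prevent this.

I would expect vehicle grafts to show mostly i2–i3 and t2–t3, with variable arteritis, commonly v1–v2 and some v0. Treated grafts should show similar i and t scores, but mostly v0 with an occasional v1. These ranges are rough, and the central prediction is a lower v score with unchanged i and t. In Banff terms, grafts would shift from grade II vascular rejection towards grade I tubulointerstitial rejection. Both groups would still be rejecting, so I would report the three scores separately.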